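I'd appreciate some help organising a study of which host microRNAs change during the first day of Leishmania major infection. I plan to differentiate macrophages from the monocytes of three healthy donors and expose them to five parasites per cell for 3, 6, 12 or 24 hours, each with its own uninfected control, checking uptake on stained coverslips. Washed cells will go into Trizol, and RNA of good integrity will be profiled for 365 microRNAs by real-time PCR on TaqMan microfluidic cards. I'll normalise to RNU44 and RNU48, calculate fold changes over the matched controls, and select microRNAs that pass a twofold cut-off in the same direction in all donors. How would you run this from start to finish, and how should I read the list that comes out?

The first thing I would weigh is whether the cards could report changes that individual assays would not reproduce. They use the same TaqMan chemistry, and assay-specific efficiency differences largely cancel when you compare a microRNA with itself in matched samples. Twofold is one cycle, whereas technical scatter for well-expressed targets is roughly a few tenths of a cycle. Noise is therefore unlikely to pass your filter in all three donors, except near the detection limit, where the tiny wells contain few templates.

A shift in the normalisers would matter more, because it would move every result together. RNU44 and RNU48 would need to drift by about a cycle to create hits outright. That is not especially likely in healthy cultures, and you can check it against the mean Ct of consistently detected microRNAs.

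To run the study, differentiate each donor's monocytes for about a week and infect with stationary-phase promastigotes prepared consistently. Give the controls identical medium changes and washes. At each time, record the percentage infected and parasites per cell, wash off free parasites and lyse in Trizol. Precipitate with carrier or use a cleanup that retains small RNAs. You will have 24 samples, and each infected and control pair should go through extraction, reverse transcription and cards together, with equal RNA input. Set a detection limit beforehand, roughly Ct 32 without preamplification, and inspect the curves. Calculate ΔΔCt for each donor and time, listing microRNAs detected in only one condition separately.

Your plan should give a sound list of candidates with large, consistent responses. Give most weight to well-expressed ones that change at adjacent times, and confirm those you pursue with individual assays in new donors. The values average infected and bystander cells and include responses to phagocytosis, while absence from the list does not exclude a smaller or donor-dependent change.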